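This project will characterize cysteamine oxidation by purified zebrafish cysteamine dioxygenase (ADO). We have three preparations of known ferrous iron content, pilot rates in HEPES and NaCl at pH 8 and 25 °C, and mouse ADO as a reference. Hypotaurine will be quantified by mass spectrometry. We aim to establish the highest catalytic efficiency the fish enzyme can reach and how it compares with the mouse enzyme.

The pilot buffer lacks glycerol, so its rates may understate attainable activity. In mouse ADO, 55% glycerol raises kcat/KM about sevenfold, apparently by promoting bidentate cysteamine binding at the ferrous iron, whereas low percentages do little. Evidence is limited to the mouse enzyme, so we will test the fish response directly.

Both enzymes will be assayed at 0, 40 and 55% glycerol by volume, including carryover from stocks, in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. Reactions will be gently aerated and started with fresh cysteamine. Sucrose, PEG-200 and BSA will be excluded because they inhibit mouse ADO.

Samples will be diluted and read against hypotaurine standards for each glycerol level, because glycerol alters ionization. After subtracting enzyme-free controls, we will fit initial rates to v = kcat[E][S]/(KM + [S]) separately for each condition, taking [E] as ferrous enzyme.

Species will be compared only at equal glycerol content. We will report the best fish efficiency alongside its glycerol percentage, without extrapolating beyond 55%.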